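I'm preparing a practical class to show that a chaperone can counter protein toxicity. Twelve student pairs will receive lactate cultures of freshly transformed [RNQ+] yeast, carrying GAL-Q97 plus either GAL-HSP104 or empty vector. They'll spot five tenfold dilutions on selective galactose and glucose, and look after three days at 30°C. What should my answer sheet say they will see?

Your cells will begin making the harmful protein and the helpful one at the same moment. In a race like that, a slow benefit can be real and still arrive too late for most of the population. Q97 aggregation is nearly complete about six hours after induction, which gives Hsp104 little opportunity.

Expect good growth on glucose and inhibition of vector on galactose, but possibly just a sprinkling of Hsp104 colonies. Students will take those for mutants or contaminants and conclude that the chaperone does nothing.

Hsp104 gives solid, even spots if the cells first spend a night in galactose, while vector stays inhibited. This probably reflects progressive loss of Rnq1 seeds and outgrowth of the protected cells. So shift half of each culture into selective 2% galactose the evening before, and hand out both versions at equal density. Rehearse once, adjusting the induction time until the contrast is clear. Have the answer sheet predict uniform rescue in the preinduced set, and ask the class to pool their colony counts from the direct set, comparing Hsp104 with vector.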